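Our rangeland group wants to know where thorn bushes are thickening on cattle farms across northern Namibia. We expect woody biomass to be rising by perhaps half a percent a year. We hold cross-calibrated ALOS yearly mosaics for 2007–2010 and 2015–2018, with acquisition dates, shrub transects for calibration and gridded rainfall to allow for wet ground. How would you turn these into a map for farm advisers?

Half a percent a year is smaller than the errors between neighbouring satellite paths. An offset of 0.5 dB is 12% in power, or 1.5% annually over eight years, so one damp late pass can resemble a belt of encroachment. Your rainfall grid may not remove it, probably in part because the provider's adjustments have weakened the link with wetness. Let the change data identify the bad passes.

At one hectare, compute 100 × (late − early)/(early × years elapsed) in linear power for all 16 year pairings. In a window 240 km across track by 90 km along, group each map's pixels by days between acquisitions. Find each group's lower and upper quartiles, and its share of pixels above 10 Mg C/ha whose change exceeds the median across pairings. Flag groups with any value outside that window's 10th–90th percentiles.

Slide the window by thirds, dropping areas from a pairing if flagged more than half the time. Composite backscatter and dates, weighting each year by its remaining pairings. Convert to biomass, subtract and divide by each pixel's interval. Confirm that path edges fade while known bush clearance remains visible.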